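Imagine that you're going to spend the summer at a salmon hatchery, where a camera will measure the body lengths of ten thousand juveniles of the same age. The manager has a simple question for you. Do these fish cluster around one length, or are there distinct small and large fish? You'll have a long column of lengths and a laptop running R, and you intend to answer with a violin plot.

Many of you would type `vioplot(len)`, see one hump and go home. But let half the fish belong to each of two Gaussian groups, with a standard deviation of 8 millimetres within each and means 20 millimetres apart. That's 2.5 standard deviations. The distribution really has two peaks, and default `vioplot` draws one. Would another ten thousand fish help? No, you'd get the same hump.

So before you answer, do two things. Run Hartigan's dip test, `diptest::dip.test(len)`, on lengths that nobody has rounded. Then plot them again with `geom_violin` from ggplot2. With large, equal Gaussian groups, this is about the gap at which both begin to see the split.

Now, what do you tell the manager? If both come up empty, your words are "no evidence of multimodality". You can't say there's one population, because closer groups could be sitting there unseen. But if the p-value is small and the new violin has two clear humps, set the first picture aside, report multimodality, and say that you used the dip test and `geom_violin`.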